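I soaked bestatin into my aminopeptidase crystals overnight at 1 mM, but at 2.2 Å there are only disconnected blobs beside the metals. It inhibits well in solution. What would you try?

Low occupancy is my best bet, and I'd try co-crystallising. Bestatin binds slowly to many aminopeptidases, and the lattice may hinder it. Incubate the protein with 1 to 2 mM for an hour or more, then seed with your existing crystals.

Meanwhile, soak at 5 to 10 mM for one to three days. Keep bestatin in the cryoprotectant so it doesn't wash out.

Also assay inhibition in your mother liquor. Low pH, phosphate or citrate can weaken binding or disturb the metals, in which case move the crystals gradually into something closer to your assay buffer.

Before modelling anything, compare with an unsoaked map and check that the metals are well occupied. Blobs in both maps are probably water or buffer, while new ones suggest partial binding.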